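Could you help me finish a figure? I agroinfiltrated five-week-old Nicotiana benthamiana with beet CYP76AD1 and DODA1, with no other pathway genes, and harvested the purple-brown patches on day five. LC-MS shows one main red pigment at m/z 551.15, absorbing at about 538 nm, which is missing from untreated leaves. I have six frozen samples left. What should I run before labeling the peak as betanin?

Your peak arises when a host enzyme adds glucose to betanidin, probably at position 6. Expect gomphrenin I, therefore, rather than the 5-O-glucoside betanin. Both fit your mass and absorbance readings.

Get standards of both, using Gomphrena globosa flowers and beetroot as sources if necessary. Confirm that they separate on your C18 column, then compare their retention times with your peak. Spike each into its own portion of extract, and look for the one that enlarges the peak without splitting it. Evidence for gomphrenin I is limited, so let this test decide the label.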